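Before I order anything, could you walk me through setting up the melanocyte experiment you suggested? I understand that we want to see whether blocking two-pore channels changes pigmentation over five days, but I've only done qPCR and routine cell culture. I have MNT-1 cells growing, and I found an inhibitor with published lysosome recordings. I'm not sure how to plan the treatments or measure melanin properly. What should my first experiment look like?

Start with a small dose response, measuring melanin by absorbance and normalising to protein. Losing TPC2 generally increases pigment, so expect darkening, although MNT-1 cells are already dark and the change may be modest.

1. Order the inhibitor, synthetic melanin, a BCA kit and phenylthiourea, which reduces pigment at about 200 µM and shows that your assay detects change.
2. Seed roughly 100,000 cells per well in six-well plates, in triplicate.
3. The next day, add vehicle, phenylthiourea or inhibitor at about one, three, ten and thirty times its published IC50, favouring intact-cell values. The range runs high because some blockers are much weaker in culture medium than in recording saline. Match DMSO throughout, ideally at 0.1%.
4. Refresh treatments on days two and four, watching for toxicity.
5. On day five, wash, harvest and photograph the pellets. Lyse in RIPA, spin at 15,000 g for 15 minutes, and keep the supernatant for BCA.
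6. Dissolve the dark pellet in 200 µL of 1 M NaOH with 10% DMSO at 80°C for an hour, using locking tubes and eye protection.
7. Read at 405 nm against identically treated standards spanning 0 to 200 µg/mL, diluting if needed.

Practise the extraction on spare cells first, and distrust doses that substantially reduce total protein. If an effect holds across three independent runs, confirm it with TPC2 siRNA, using your qPCR to check knockdown. If nothing changes, try the siRNA anyway. A negative with the drug is inconclusive unless a recording lab confirms that it still blocks after two days in medium with your cells.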